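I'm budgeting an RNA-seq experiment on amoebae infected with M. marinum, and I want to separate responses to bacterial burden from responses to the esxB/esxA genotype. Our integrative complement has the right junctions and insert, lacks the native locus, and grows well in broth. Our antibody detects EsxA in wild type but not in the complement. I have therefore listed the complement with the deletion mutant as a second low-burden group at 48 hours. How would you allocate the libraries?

Provisionally move the complement into the high-burden group with wild type. A correct integrant can restore roughly normal growth without a visible EsxA band, probably because growth needs less protein than the antibody reveals. Your current grouping could misjudge its burden by almost the entire difference between mutant and wild type.

This rests on little direct evidence, so measure growth before paying for libraries. Infect with all three strains at similar starting loads, and follow bacterial fluorescence for about 72 hours at 25°C in at least three independent experiments. Normalize each curve to its start, then calculate (complement − mutant)/(wild type − mutant) at your 48-hour harvest time. Values consistently near one confirm the new grouping.

Allocate equal biological replication to the three strains, and record burden in every harvested sample. Add an early harvest, before the curves separate, to compare genotypes at similar loads. Finally, rescued growth does not establish normal secretion or vacuole damage. Measure those directly if you intend to use them to explain host transcription.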